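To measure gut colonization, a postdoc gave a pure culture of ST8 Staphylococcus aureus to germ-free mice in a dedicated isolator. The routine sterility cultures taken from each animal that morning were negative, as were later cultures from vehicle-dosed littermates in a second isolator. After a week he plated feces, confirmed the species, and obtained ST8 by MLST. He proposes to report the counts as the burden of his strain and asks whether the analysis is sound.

The analysis is sound, and he can proceed. A matching sequence type becomes misleading when animals may have carried S. aureus before dosing. Conventional purchased mice can harbor residents, even of ST8, that may exclude the inoculum while keeping cultures positive. Such animals call for screening of each shipment and finer typing, such as spa sequencing.

His mice were germ-free, with that status checked on the day of inoculation. There was no resident population to mistake for the administered strain. The dedicated isolator and negative controls also give no reason to suspect a second source. Species confirmation and MLST are adequate identity checks here, and typing many colonies from each mouse would add little.

He should calculate CFU per gram by multiplying the colony count by the dilution factor and by the ratio of suspension volume to plated volume, then dividing by fecal mass. The report should give those burdens, the proportion of animals colonized, and the detection limit, and state that the findings apply to germ-free hosts.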